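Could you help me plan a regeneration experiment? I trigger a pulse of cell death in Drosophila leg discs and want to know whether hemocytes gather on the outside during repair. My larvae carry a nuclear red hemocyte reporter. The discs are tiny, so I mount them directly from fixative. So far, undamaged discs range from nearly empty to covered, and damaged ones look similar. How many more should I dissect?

What stands out is that your discs reach the slide unwashed. They still carry a variable coat of loosely stuck hemocytes, which could mask any recruits. Titrate your washes before scaling up.

Prepare undamaged discs, damaged discs and a positive control, such as wing discs with Myc clones. Fix at room temperature in 4% paraformaldehyde for 30 minutes. Mount some of each after zero, one, two, three, four and five gently rotated 10-minute washes in PBS with 0.1% Tween-20, then graph the counts.

Choose the point where undamaged discs are reliably sparse and the positive control still holds cells. Three or four washes is my starting guess. If everything goes bare, ease off. Expect undamaged discs to lose more, because differential retention is your readout.

Use that schedule unchanged on new larvae, and publish its number, timing and agitation alongside your wash-resistant counts.

Other labs' findings are mixed, and most support comes from competition, so verify this for injury. Check also for larger, apparently flattened nuclei, and score any embedded cells separately.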